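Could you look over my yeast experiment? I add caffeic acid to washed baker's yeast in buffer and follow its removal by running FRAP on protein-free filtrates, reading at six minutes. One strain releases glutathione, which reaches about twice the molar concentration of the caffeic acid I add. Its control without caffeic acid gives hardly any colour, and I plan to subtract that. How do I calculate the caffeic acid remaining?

Mask the glutathione before measuring. A thiol that looks nearly inactive alone can roughly double a phenol's FRAP signal at twofold excess, and some pairs approach fivefold. Your control misses this because the extra colour requires both compounds, so you could badly underestimate removal.

Add 2.5 moles of mercury(II) acetate per mole of thiol to each filtrate, and then add the FRAP reagent. Where glutathione levels are uncertain, try several doses and use the plateau where the liquid remains clear. Less than one equivalent leaves active thiol, while more than 2.5 causes cloudiness, and both read high. Mercury is highly toxic, so collect everything as hazardous waste.

Confirm that mercury leaves your blank unchanged and that a masked mixture of caffeic acid and glutathione reads within about 10% of caffeic acid alone. Repeat that check in control filtrate, since the evidence comes from only a few pure compounds.

Finally, subtract the masked control and convert using your caffeic acid curve. Report equivalents, because phenolic metabolites may also respond.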